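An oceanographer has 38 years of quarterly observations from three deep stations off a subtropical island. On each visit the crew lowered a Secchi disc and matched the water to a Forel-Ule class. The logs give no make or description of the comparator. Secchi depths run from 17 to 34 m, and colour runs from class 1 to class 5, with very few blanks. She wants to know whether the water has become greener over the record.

Begin with how a reading is made. The observer picks the closest vial available. If the true class is C and the highest vial is M, the recorded class, apart from matching error, is R = min(C, M).

A complete comparator has M = 21, while the Forel set alone has M = 11. The shortfall is therefore C − R = max(0, C − M). In brown, turbid water this matters, because an unrecorded move from 11 vials to 21 removes the shortfall and imitates browning.

At these stations the disc is always visible to at least 17 m, and no reading exceeds 5. Water beyond the last vial would have left 11s or blanks on murky days, and there are no murky days. So R = C with either kit, and the absence of high classes is just what clear ocean water should give.

Use all 38 years. Run a seasonal Kendall test for each station, with quarters as seasons, allowing for ties and serial correlation. Report the class proportions by decade to show the size of any greening.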